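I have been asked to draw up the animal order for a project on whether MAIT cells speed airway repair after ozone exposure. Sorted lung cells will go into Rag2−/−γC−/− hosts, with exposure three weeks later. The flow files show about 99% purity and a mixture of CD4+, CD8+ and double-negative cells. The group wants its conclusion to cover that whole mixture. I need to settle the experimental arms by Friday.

I must first build in the cleanup: 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally, two days after transferring 10^5 cells intravenously and once more on day 5 or 6. Otherwise, stray conventional T cells could make up around a tenth of the graft before exposure, and I couldn't say which cells aided repair.

Will that cost me two subsets and force me to order extra mice for adding them back? It shouldn't. Those cells carry the targets, but after dosing ends and the graft expands, MAIT frequency and composition should be close to normal. I can't assume regrowth is the explanation, since the mechanism hasn't been established.

So I need two arms, cells plus antibody and antibody alone, each divided between air and ozone.

The evidence is slim enough that I'll also order pilot recipients, half to remain untreated. After two weeks I'll check for loss of tetramer-negative T cells and compare absolute MAIT numbers and subset splits, using the input as a reference. Missing coreceptor staining will prompt a check for antibody masking.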